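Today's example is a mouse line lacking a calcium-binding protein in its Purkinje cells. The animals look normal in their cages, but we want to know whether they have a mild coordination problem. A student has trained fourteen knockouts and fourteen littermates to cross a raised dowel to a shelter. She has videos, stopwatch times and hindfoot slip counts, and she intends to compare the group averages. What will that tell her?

A crossing time is produced by whatever movement gets the mouse to the shelter. A steady mouse steps along the top. An unsteady one may drop onto its belly, grip the sides and haul itself over, sometimes just as quickly. Gripping might also leave fewer chances to slip, though that is an inference. Both her averages could therefore look normal in impaired mice.

So her most important job is to label every trial as walk, crawl or fail, with genotype hidden and the rules already written down. Walking means belly clear and paws on top. Crawling means dragging the belly or clasping the sides. A fall, a jump or a slip needing rescue is a failure.

She also needs more dowels, say 12, 10, 8 and 6 mm, piloted in controls to span easy to hard. A difference may emerge only in the middle or only on the thinnest. After two training days, she films three trials on each, widest first, with belly and hindlimbs in view.

Walking success is walks divided by all attempts, failures included. Because the mouse is the unit, she counts the animals that walked most trials and compares genotypes by Fisher's exact test at each diameter. With four diameters, her threshold is 0.0125.

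Now she can read times and slips over the central 70 cm, reported by style. Keeping only the walks could discard her worst mice.

Suppose she finds more crawling at similar times. That supports a masked deficit, but she should check body weight and wire hanging, then seek confirmation on a horizontal ladder, looking at step length, limb coordination and rhythm. To report no detected impairment, she needs style, failures, slips and times all to be similar on challenging beams.

The evidence for masking comes from one line, and laboratories disagree. Check your own mice by comparing crawled and walked times on the same dowel.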